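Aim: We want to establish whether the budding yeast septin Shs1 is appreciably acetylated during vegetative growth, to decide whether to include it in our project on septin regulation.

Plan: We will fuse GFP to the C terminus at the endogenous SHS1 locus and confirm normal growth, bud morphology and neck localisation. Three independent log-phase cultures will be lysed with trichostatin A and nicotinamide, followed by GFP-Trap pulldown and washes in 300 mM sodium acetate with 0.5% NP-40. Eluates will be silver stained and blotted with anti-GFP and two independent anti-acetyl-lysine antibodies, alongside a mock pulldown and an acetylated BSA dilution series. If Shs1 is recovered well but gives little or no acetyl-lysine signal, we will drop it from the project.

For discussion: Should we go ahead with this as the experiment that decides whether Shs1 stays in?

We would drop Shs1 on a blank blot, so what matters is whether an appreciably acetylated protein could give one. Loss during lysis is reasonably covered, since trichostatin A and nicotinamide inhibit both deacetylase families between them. Poor recovery will show on the silver stain, and two antibodies reduce the chance of overlooking a site. None of that helps if the acetyl groups were never added because we changed the protein. A tag at the C terminus might block the enzyme's access or disturb a region it recognises, while leaving Shs1 able to reach the neck and support normal budding. Nothing in our plan tests that possibility, and even mass spectrometry would only describe the same altered protein.

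We should therefore not let the fusion decide. Septins purify together, so we can leave Shs1 untouched and bring it down through GFP on its partner Cdc11, keeping the three cultures, inhibitors and antibodies. We will need a gel that separates Shs1 from the similarly sized Cdc3, and we should confirm the band by its disappearance in a strain lacking SHS1. We can then judge the acetylation signal against the amount of native Shs1 recovered. A reproducible signal keeps it in the project, while a blank from plenty of untagged protein is reasonable grounds to drop it.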